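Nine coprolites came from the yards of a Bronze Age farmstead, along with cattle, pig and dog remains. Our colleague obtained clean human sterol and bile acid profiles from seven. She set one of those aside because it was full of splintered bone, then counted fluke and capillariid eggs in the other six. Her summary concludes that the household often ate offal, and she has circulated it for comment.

The conclusion is premature, because even an ordinary-looking coprolite with human lipids can be dominated by dog DNA. Removing the bony piece does not establish who produced the rest, and the offal may have been dog food. She should shotgun sequence interior material from all seven, compare dog and human read counts alongside blanks and yard sediment, and confirm that the reads are short and show terminal C-to-T damage. Only pieces where authenticated DNA supports the lipids belong in the household tally. Dog-dominated pieces are possibly canine, and those without usable DNA remain unconfirmed.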